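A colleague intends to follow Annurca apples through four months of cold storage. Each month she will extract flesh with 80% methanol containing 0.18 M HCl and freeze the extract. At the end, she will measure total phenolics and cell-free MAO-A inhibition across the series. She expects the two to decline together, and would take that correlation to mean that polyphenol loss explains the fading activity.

The design will show how whole-extract activity changes, but the correlation cannot assign the cause. This solvent also brings thaumatin-like protein out of Annurca flesh, and the fraction containing it inhibits MAO-A at low micromolar concentrations. Its amount might change during storage too, and the plan would never reveal that.

I would add a Coomassie gel with one lane per month, each representing 25 mg of flesh, plus a known protein load. Samples showing the band near 33 kDa should go through Superdex 75. Collect the late polyphenol pools, verify that the band is gone, and recombine them.

Most importantly, each month's cleaned sample must be assayed alongside its own crude extract, with matched buffer blanks. Record phenolic recovery for every separation so that column losses do not masquerade as storage effects. Where removal leaves activity unchanged, protein contributes little. Where activity falls, test the protein fraction with protease and analyse its phenolics before blaming the protein.

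I recommend proceeding with these paired measurements and drawing the polyphenol conclusion from the cleaned series.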